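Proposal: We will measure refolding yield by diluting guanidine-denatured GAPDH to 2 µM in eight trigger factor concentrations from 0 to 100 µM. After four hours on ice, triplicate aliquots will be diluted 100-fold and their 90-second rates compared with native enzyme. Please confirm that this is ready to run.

Review: All samples are scored once, in a window suited to the fastest. Under such a rule, lateness is recorded as loss. Microbiologists meet this when the zone around an antibiotic disk looks empty at 20 hours but holds colonies at 40. Here, carried-over chaperone rebinds subunits and slows their assembly, so the undercount will grow along your series and resemble inhibition of folding.

Please revise the readout, since those subunits can be nearly folded yet need ten minutes or more to become active. Pilot the 100 µM sample, reading every 10–15 seconds for 30–60 minutes with enough substrate to outlast the lag. Record every sample until its slope stops increasing, and report yield as its steepest linear slope over the native one, both blank-corrected.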